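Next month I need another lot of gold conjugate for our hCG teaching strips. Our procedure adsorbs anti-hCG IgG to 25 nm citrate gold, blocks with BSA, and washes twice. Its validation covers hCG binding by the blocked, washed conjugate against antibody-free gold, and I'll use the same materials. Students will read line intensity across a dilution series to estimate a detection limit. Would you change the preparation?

No, keep adsorbing the antibody as your procedure describes. The case to worry about is citrate gold that is backfilled with excess PEG-thiol and washed, where unmodified antibody can end up undetectable. Results on that differ from lab to lab, so people making those particles should check the finished product for binding and use a sulfur-terminated PEG linker unless it passes. The linker holds about half of what they add.

Your validation already answers that question, because it covers antigen binding after the very blocking and washing you will use. A linker would add work and give you a new reagent to validate.

Adsorb at your established pH and antibody input, block with BSA, and wash twice. Run your normal blank and positive strips for lot release. Then have the students run replicate blanks and hCG dilutions, read every strip at the same development time, and estimate the detection limit from the calibration curve and the scatter of the blanks. Make the lot with the existing recipe.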